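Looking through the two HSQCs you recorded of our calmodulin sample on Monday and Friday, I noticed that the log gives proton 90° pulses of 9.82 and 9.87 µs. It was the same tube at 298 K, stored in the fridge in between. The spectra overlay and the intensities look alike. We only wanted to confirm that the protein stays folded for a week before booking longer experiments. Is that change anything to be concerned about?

No, that change is nothing to worry about. The difference is 0.05 µs, or about 0.5%, which is ordinary variation between calibrations. Taking the tube out, reinserting it and retuning and matching the probe can easily account for it. Even using Monday's value on Friday would have given a flip angle of about 89.5°, with no noticeable effect on the spectrum.

The pulse length mainly reflects the probe tuning and the sample's conductivity, so it says very little about the protein. The HSQCs are the real test. Matching peak positions show that the fold is unchanged, and similar intensities with the same acquisition settings argue against appreciable aggregation or precipitation. Go ahead and book the longer experiments.

Since the sample spent most of the week in the fridge and will now sit at 298 K for days, run a short HSQC before and after each long experiment and compare it with Monday's. A general loss of intensity or new sharp peaks around 8 to 8.5 ppm would give you early warning of aggregation or proteolysis.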